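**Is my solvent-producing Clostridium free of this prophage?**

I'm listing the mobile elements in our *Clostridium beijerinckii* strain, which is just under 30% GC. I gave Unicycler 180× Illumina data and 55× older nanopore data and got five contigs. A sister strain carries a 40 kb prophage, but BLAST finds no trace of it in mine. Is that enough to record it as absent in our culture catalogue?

**Best answer:** No. Unicycler inherits gaps in its Illumina graph, so very AT-rich regions can go missing despite plentiful long reads. Run Canu on just the nanopore data, polish with Pilon, and compare the two assemblies by nucleotide alignment. Some labs get nearly complete hybrids at your GC content, so check whether yours is one. Also map the raw long reads to the sister strain. Record "absent" only if the new assembly lacks the prophage and there is no prophage-specific coverage, ideally with reads spanning the empty insertion site.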